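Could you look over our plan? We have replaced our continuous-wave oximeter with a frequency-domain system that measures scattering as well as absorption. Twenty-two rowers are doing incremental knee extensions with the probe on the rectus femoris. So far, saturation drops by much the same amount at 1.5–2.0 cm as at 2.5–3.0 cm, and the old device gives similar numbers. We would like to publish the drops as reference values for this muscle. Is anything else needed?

Measure adipose thickness under the probe in every rower, and test whether it predicts the drop. Multi-distance slopes cancel thin absorbers such as pigment, but even a frequency-domain system samples fat along with muscle. Because fat desaturates less, a few millimeters can blunt both pairs and both devices alike.

For each pair, add oxygenated and deoxygenated hemoglobin to obtain HbT, and calculate saturation as 100 × oxygenated/HbT. Subtract saturation at exhaustion from saturation during light extensions. Plot and fit drop = a + b × thickness, giving the confidence interval for b. A negative slope points to dilution unless sex or fitness accounts for it. A flat slope among similarly lean rowers leaves the matter open.

Then compute 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests that hemoglobin-poor fat overlies the muscle within the sampled volume.

If thickness matters, publish it alongside the drops, label them probably attenuated, and allow for it when comparing rowers. These checks are correlational and cannot recover the muscle's true drop.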